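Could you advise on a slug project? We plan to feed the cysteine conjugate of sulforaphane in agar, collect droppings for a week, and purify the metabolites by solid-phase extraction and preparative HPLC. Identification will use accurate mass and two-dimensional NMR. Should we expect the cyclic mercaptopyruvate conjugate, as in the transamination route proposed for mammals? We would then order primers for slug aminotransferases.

The usual concern would be a misassigned structure, but accurate mass with two-dimensional NMR should take care of that.

I am more interested in the gap between the making of the molecule and its identification. Unless something halts its chemistry, a first product can pass into a second, and a late observer sees mainly the successor. Protein chemists meet this with ACE2. It is secreted normally but sheds its purification tag during culture, probably by self-digestion, so the harvest gives a false picture of what the cells produced.

Your slugs stand where those cells do, and your purification provides the time. You may well isolate the expected conjugate while losing an earlier metabolite, and so order primers for the wrong family.

I can't say that slugs behave this way, but there is a specific reason to check. In extracts from one beetle species, a 4-amino analogue that still contains the cysteine nitrogen changes spontaneously into the mercaptopyruvate conjugate during purification. Isolation alone is therefore insufficient evidence of transamination.

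Run negative-mode LC-MS on freshly extracted droppings before any cleanup, with plain-agar controls. Look for m/z 295.025 ahead of 296.009 on a reversed-phase column. Follow up by feeding conjugate prepared from [¹³C₃,¹⁵N]cysteine. If the earlier peak rises by four daltons, favour enzymes that oxidise amino groups, and check tissue extracts for an oxygen requirement before ordering primers.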